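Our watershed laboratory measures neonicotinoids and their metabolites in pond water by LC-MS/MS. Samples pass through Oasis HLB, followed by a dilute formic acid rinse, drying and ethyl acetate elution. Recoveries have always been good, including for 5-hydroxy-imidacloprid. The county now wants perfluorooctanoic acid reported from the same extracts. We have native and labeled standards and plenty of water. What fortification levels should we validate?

Recovery belongs to a particular combination of compound, sorbent and solvent, so your pesticide results cannot predict this one. After an acidic rinse, ethyl acetate may recover very little perfluorooctanoic acid from HLB. Bond Elut Plexa can do far better, yet may lose most of your 5-hydroxy-imidacloprid. This guidance comes from limited experience with urine, so check it in pond water before picking levels.

1. Test all targets on both sorbents, with blanks and triplicates fortified before and after extraction. Use the labeled acid if there is native background.
2. Express each pre-extraction area as a percentage of the post-extraction area.
3. Look for missing material. Its presence in the flow-through or rinse means weak retention, while its presence in a further ammoniated methanol elution means incomplete release.
4. Change the cartridge or eluent accordingly. If nothing suits all targets, favor those needing the lowest limits and give the others their own labeled standards.
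5. Divide post-extraction area by solvent standard area, and multiply by fractional recovery. Choose levels using that surviving share of signal, and confirm precision at the lowest.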